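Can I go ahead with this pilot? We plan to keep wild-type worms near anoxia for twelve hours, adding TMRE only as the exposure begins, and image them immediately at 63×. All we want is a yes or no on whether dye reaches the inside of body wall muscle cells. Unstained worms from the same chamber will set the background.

Autofluorescence from stressed animals is the natural worry, but your unstained hypoxic worms cover it.

You will also be pooling light from cells in which stress creates new stainable material. That causes errors when all the light is attributed to one source. After hypoxia, TMRE stains mitochondrial protein aggregates as well as polarized mitochondria, so potential measurements need those puncta excluded and counted separately, or depolarization may be hidden.

Your worms may well have puncta, but your question is about delivery. Dye on an aggregate inside a muscle cell has reached that cell just as surely as dye in a working mitochondrion. Go ahead, keep all the muscle pixels, and count signal clearly above the unstained background as a yes.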